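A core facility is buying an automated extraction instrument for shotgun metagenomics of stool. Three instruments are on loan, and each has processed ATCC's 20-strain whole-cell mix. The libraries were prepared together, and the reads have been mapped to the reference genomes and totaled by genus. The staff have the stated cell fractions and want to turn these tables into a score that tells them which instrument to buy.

Every instrument received the same cell product, so any peculiarity of that product enters every score.

Start with ideal recovery. Organism i, with cell fraction f(i) and genome length L(i), supplies DNA roughly in proportion to their product. Its expected read share is e(i) = f(i)L(i) / Σ fL. For 16S reads, gene copy number replaces length.

Real recovery multiplies this by an extraction factor K, a downstream factor D, and a factor M for how the organism behaves in that particular product. The observed share is o(i) = e(i)K(i)D(i)M(i) / Σ eKDM.

The ratio o/e therefore reveals only the combined factor KDM, up to a constant. An instrument that recovers an organism poorly can win because its low K cancels a high M. Replication cannot separate them.

M can be large. In 16S work, this ATCC mix can give around 30% Bacillus against a nominal 6%. The other shares then shrink to 70/94, or about three quarters, of expectation. The cause is unknown, and that size is tentative, especially for shotgun data.

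Separating the factors requires varying each one:

1. Vary M by adding a whole-cell mock from another supplier, ideally one resembling stool.
2. Vary K by extracting both mocks at least twice on every instrument, alongside blanks and split stool from three separate donors.
3. Estimate D from matching DNA standards, which bypass both K and M.
4. Compute o/e by genus and Bray-Curtis dissimilarity, ½ Σ |o − e|.
5. Trace the errors. Failure on both mocks with just one instrument implicates K. Failure everywhere points to shared steps. Severe, similar distortion of just one mock on all instruments implicates M, so report that mock without scoring it or tuning lysis to it.
6. Rank on the interpretable mock, blanks and practicality, checking that instrument differences are much smaller than donor differences.

Shared bias remains possible, so check the anomalous organism by qPCR and try another lot.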